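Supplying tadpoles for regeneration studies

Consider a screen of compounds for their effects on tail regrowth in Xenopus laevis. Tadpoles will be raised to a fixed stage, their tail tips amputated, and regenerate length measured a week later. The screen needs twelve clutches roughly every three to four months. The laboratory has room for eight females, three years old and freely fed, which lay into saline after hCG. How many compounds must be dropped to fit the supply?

The telling detail is the limit of eight females, which means eight clutches only if each ovulates once per cycle. A rested female lays a comparable clutch again after seven days. With ethical approval, give 500 U hCG, repeat a week later, and then rest her three months. The repeat brings a larger, transient corticosterone surge.

Tadpole numbers also depend on cleavage, which in second clutches averages about two-thirds of the first week's proportion. Stagger the females so that rested and re-induced animals lay together, and compare separate clutches fertilised with common sperm over several sessions. Where cleavage lags, try inseminating 50% more eggs, although this may not recover every embryo. Because consequences beyond cleavage have yet to be determined, include untreated regeneration controls from every clutch.

Why do fewer eggs cleave? Nobody knows yet. Re-induction might contribute, but chance or a change of day and sperm could explain the whole difference.

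The laboratory should keep its compound list, induce twice, and confirm tadpole numbers in the first cycles.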